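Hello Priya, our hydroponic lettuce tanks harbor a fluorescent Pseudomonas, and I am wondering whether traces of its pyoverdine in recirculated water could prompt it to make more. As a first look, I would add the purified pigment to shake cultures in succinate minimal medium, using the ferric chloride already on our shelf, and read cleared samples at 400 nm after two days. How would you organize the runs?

Choose the iron source before you spend any pigment. In Pseudomonas putida GB-1 growing in neutral phosphate-succinate medium, 2 µM ferric chloride drives pyoverdine production high enough to obscure the response to an added dose. Fresh 2 µM ferrous sulfate leaves production essentially off. Your isolate is a different system, so work on the assumption that the salt could affect it too.

First, grow pigment-free triplicates in acid-washed glass with no iron, 2 µM FeCl3, or 2 µM fresh, filtered FeSO4. Measure OD600 and supernatant A400 on day two. You want the salt that gives healthy growth with hardly any pyoverdine. If neither does, prepare new stocks and titrate to the smallest iron dose that represses production.

Second, compare 0, 1 and 10 µM pigment on that baseline, adding iron last. New synthesis in micromolar is A400/0.019 in a 1 cm cell, less your addition.

Ferrous sulfate is the one I would expect to qualify. When it gives you dense, nearly colorless cultures, run the doses on it at 2 µM, made fresh that day.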